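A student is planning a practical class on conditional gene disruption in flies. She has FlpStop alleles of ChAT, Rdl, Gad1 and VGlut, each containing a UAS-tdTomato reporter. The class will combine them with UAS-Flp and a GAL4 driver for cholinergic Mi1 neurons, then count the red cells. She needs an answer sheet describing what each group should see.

**Will all four alleles label Mi1?**
No. Expect most cells to label with ChAT and Rdl, which Mi1 expresses, and none with Gad1 or VGlut, which specify other transmitters.

**Why are GAL4 and Flp insufficient?**
A silent host locus probably silences its resident reporter, though evidence is limited. Labelling must therefore be predicted for each gene in each cell type, and darkness cannot establish failed inversion.

**How should she check a dark stock?**
She should cross it to pan-neuronal nSyb-GAL4 with UAS-Flp. A reproducible pattern of red neurons elsewhere shows that it is functional.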